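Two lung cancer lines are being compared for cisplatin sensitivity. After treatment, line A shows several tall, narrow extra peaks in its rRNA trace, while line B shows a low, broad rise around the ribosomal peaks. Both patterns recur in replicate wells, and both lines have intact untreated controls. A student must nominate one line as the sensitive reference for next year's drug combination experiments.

**1. Most people would first total the extra peaks and nominate A. Why is that premature?**

Diffuse fragments like B's are the typical response of clean cells to chemotherapy. Mycoplasma can make the response look discrete and possibly stronger, so A's apparent lead could reflect infection. Replicate wells share any contaminant, and untreated RNA can remain intact despite it.

**2. What must happen before the lines are ranked?**

Test the cultures used for Mycoplasma by PCR. Replace any positive line, or cure and retest it, then repeat the treatment. If A's peaks become diffuse, infection is implicated. Testing is essential because apoptosis can also yield narrow peaks, and it is unsettled how many lines show the infection effect.

**3. How should the reference then be chosen?**

In clean cultures, divide all abnormal area, including smear, by the combined 28S and 18S areas. Use consistent boundaries and normalize to matched controls. Because a low value does not prove survival, base the nomination on confirmed killing: counts below starting numbers, no regrowth after drug removal, and increased sub-G1 DNA.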